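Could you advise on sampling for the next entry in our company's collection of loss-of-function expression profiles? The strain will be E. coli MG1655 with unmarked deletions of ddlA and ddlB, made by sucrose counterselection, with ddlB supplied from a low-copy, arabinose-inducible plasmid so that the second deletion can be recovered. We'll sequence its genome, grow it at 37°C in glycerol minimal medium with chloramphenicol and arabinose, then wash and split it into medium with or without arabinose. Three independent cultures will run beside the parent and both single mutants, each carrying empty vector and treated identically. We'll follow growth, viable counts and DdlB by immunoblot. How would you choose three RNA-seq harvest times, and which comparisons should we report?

Your harvest times should follow the loss of ligase function, which may lag well behind arabinose removal. Existing DdlB will probably disappear mainly by dilution, so a thirtyfold excess would take about five doublings to clear, perhaps six to eight hours in glycerol. I can't predict the actual excess, but a culture started at ordinary density could run short of oxygen or carbon first. You would then profile stationary phase in cells that no longer need much wall synthesis. If growth continues, D-alanyl-D-alanine will eventually run short and lysis may follow quickly, making late samples a record of survivors.

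MG1655 also consumes arabinose, so a dense induced culture could exhaust its inducer and begin depleting too. Removing arabinose changes carbon metabolism as well, but your identically treated parent accounts for that, along with washing and chloramphenicol. Deleting ddlB could affect the downstream ftsQAZ genes, although that effect would be shared by both halves of the split and visible in the single mutant. Genome sequencing covers suppressors acquired during construction.

Keep every culture below an OD600 of about 0.3 by dilution into its own fresh, warm medium, and run one pilot with your planned measurements, tracking cumulative doublings. From it, choose a first harvest when DdlB has clearly fallen but growth is normal, a second when growth first departs from the induced culture, and a third shortly afterward, before viable counts or turbidity fall appreciably. If lysis is abrupt, place the last two about one doubling and a quarter of a doubling before it. Harvest all controls alongside. Report the double mutant without versus with arabinose at each time, corrected for the same contrast in the parent, as your main loss-of-function profile. Each single mutant versus the parent then shows the effect of losing one ligase, and the induced double mutant versus the induced parent shows how complete the rescue is.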